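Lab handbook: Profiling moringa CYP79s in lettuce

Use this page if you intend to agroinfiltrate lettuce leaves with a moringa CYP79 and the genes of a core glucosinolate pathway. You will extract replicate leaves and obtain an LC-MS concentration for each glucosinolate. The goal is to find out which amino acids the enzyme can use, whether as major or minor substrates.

Background measured without a CYP79 can disappear once an active one is present. This happens in Nicotiana benthamiana, where subtracting the control can understate output by the entire background. Whether lettuce behaves alike is unknown, but retaining unsubtracted values is free, so we do it here too.

1. Set up a no-CYP79 control and a control with an active CYP79 that does not use the amino acid of interest. Use CYP79D2 for phenylalanine or CYP79A2 for leucine. The pair shows the background with and without another enzyme at work.

2. Give all treatments the same downstream strains at the same doses, so that the mix cannot explain a difference. Put chain elongation genes in a separate treatment, because a product can become undetectable in that larger mix.

3. Measure every product in both controls, with detection limits well below background. Otherwise a slight dip could look like a disappearance.

4. Compare the candidate mean, M, with the no-CYP79 mean, B. A significant excess shows that adding the enzyme increases the product, since suppression cannot produce a surplus.

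5. Subtract normally if the product is far above background or missing from the no-CYP79 control. Lost background makes little or no difference in those cases.

6. For everything else, give the contribution as max(0, M − B) to M, because any amount of the background may have gone. These bounds leave out sampling error and assume the enzyme does not boost host production.

7. Call a signal equal to background unresolved, since it could belong wholly to the host or wholly to the enzyme. If the substrate matters, assay it directly. Try oxime formation in microsomes supplied with that amino acid alone first.

8. Name the co-expressed pathway, because yields depend on it. File each profile with its unsubtracted values next to those of both controls.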